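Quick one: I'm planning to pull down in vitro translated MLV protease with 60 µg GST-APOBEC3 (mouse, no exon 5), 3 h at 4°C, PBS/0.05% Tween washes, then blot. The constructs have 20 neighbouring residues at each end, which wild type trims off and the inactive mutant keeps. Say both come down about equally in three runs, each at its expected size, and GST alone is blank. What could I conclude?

Your two prey proteins differ in more than activity: the wild type ends up as mature protease, while the mutant carries 40 extra residues, roughly 4 kDa. That would make a difference in binding hard to interpret, since either the active site or the extensions could be responsible.

With both coming down, though, it hardly matters. The wild-type band is at its trimmed size, so the mature protease is enough for binding. For the extensions to mislead you, the mutation would have to abolish that binding and the extra residues would have to restore it to about the same level. It's much simpler that both bind through the protease domain they share. The blank GST control argues against sticking to the tag or beads, and three runs show it's reproducible.

So you could conclude that mouse APOBEC3 lacking exon 5 associates with MLV protease in vitro, and that the association needs neither catalytic activity nor the flanking residues. It also follows that the exon 5 segment isn't required. The sizes give you a useful internal check that the wild type is active and the mutant isn't.

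I'd describe the result as comparable recovery, since a single generous dose of bait doesn't measure affinity, and use "associates with", since the translation mix is present during binding. Show the inputs beside the pull-downs and go ahead as planned.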